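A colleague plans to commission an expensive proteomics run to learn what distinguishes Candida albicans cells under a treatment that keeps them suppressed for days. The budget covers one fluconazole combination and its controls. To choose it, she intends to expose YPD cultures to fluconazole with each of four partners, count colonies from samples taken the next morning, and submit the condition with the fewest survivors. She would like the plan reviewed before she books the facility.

The selection step needs two more days, or the proteomics could end up describing a treatment that the yeast outgrows. A next-day count makes cyclosporin A and brefeldin A look equally good with fluconazole. At three days, only the brefeldin cultures are still held down.

She should start replicate cultures near 10⁵ CFU/ml, with untreated and single-drug controls, and sample at 0, 24, 48 and 72 h, however clear the broth looks. Washed cells go onto drug-free agar. Plating 100 µl undiluted will detect 10 CFU/ml, and a broad dilution series will keep recovering cultures countable.

The deciding number is the viable count at 72 h. She can express it as net kill by subtracting its log₁₀ from the log₁₀ of the starting count, using the detection limit for blank plates and reporting those kills as minimums. The first-day result belongs in a separate column for speed.

She should book the facility for the partner with the lowest 72 h count. If several are undetectable, they are tied, and she can take the cheapest.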